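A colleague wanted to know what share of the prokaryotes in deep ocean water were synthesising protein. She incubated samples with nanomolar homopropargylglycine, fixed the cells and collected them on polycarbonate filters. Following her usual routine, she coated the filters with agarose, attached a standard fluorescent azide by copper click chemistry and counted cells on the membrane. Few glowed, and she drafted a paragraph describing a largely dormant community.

That count cannot establish dormancy, because her routine hides faint cells. Embedding before clicking roughly doubles background, and standard azide misses about half the cells that picolyl azide reveals. Extra copper will not compensate. She should click unembedded wedges with 5–10 µM picolyl azide for 30 minutes in darkness, wash them, and embed only afterwards if hybridisation follows. Transferring the cells to slides coated with 3% gelatine then cuts background about threefold. These gains rest on limited replication, so she should check them on spare wedges, alongside killed controls and cell recovery counts.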